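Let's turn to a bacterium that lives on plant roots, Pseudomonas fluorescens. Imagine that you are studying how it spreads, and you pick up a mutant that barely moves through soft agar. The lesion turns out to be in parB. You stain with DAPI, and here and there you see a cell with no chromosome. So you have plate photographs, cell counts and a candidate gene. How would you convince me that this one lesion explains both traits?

Most people would add a good copy and check expression on a Western, but that can make a guilty gene look innocent. In the related P. aeruginosa, a parB mutant with an integrated wild-type copy can have apparently normal ParA and ParB and still fail at motility. It can even keep shedding anucleate cells. Why? We don't know, though a blot averages over cells and could easily hide faulty balance or timing.

So design a true repair from day one. Put sacB on your vector, cross it in, counterselect to cross it out, and use PCR and sequencing to show that only a single wild-type locus is left.

Now grow four strains side by side: parent, mutant, integrant and revertant. Match medium and growth phase, because both shift your counts. Score at least 5,000 revertant cells, and run swimming and swarming separately. If the revertant recovers, the cause lies in the region you replaced, whatever the integrant did.

Might an added copy work in your root bacterium? Certainly. The warning rests on one null allele in another species, and your four strains will tell you whether it carries over.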